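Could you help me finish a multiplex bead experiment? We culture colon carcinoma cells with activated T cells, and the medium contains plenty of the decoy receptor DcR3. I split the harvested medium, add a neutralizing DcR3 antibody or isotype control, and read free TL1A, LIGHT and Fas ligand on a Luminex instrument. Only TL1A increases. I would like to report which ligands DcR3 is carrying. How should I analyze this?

The standard analysis ranks ligands by their increase, which assumes that the antibody frees them equally well. Each increase is roughly the bound pool multiplied by that ligand's displaced fraction, so LIGHT and Fas ligand could still be sitting on DcR3. Evidence for such selectivity is limited and comes from another receptor, so test it directly.

1. Load separate DcR3-coated, blocked wells with each ligand before adding any antibody. Try 2 ng/ml for two hours at room temperature.
2. Maintain that ligand concentration for six more hours, alone, with isotype, or with antibody at doses spanning the one you used.
3. Wash and detect retained ligand with biotinylated anti-ligand antibody and streptavidin-HRP.
4. From clear, unsaturated, background-subtracted signals, calculate release as 1 − (antibody signal / isotype signal).

Also confirm that the antibody leaves each bead standard curve unchanged and that excess DcR3 suppresses the signal. A flat channel points toward a small pool only if that ligand can be released. Otherwise, report it as unresolved and measure its DcR3 complexes directly.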